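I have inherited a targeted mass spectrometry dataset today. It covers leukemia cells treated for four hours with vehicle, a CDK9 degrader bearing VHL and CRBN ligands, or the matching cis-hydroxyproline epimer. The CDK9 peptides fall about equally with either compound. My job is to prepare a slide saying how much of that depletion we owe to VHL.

I can't assign that yet, because equal dosing doesn't guarantee equal intracellular concentrations. More epimer inside could drive CRBN hard enough to conceal losing VHL. The slide will say "unresolved."

I'll request the same peptide measurements with just the parent, across doses and times, in wild-type cells and matched VHL knockouts. That gap is my answer. Since the exposure explanation has slim precedent, I also want CRBN tracer competition in intact and lysed cells around four hours. If lysate binding matches but the epimer's intact-to-lysed IC50 ratio is smaller, it probably has greater access.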